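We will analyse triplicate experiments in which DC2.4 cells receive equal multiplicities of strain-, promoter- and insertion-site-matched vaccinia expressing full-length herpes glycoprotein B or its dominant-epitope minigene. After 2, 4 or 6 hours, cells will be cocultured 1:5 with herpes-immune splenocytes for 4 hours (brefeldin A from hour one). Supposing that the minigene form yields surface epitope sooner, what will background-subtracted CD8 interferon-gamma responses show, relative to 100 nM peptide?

The minigene virus should give the larger response at 2 hours, reaching a substantial fraction of the 100 nM peptide response while full-length glycoprotein B is still low. The full-length response should rise at 4 and 6 hours, narrowing the gap as the minigene response levels off at or below the peptide value. It need not catch up completely by 6 hours.

The percentage of CD8 cells making interferon-gamma rises with epitope display until nearly all the responsive, epitope-specific cells have been triggered. Peptide at 100 nM should approximate that ceiling. Earlier display will therefore appear as a leftward shift in the time course, clearest before either curve saturates. Brefeldin A blocks delivery of new peptide–MHC complexes as well as cytokine secretion, so the samples reflect presentation up to roughly 3, 5 and 7 hours after infection, equally for both viruses.

Could a difference between the stocks produce that shift? One would have to infect substantially fewer cells or suppress presentation more strongly. These viruses share a strain, promoter and insertion site, so they carry the same vaccinia genes affecting the host cell, and they are used at equal multiplicity. Ordinary titration error could nudge the height of a curve, but is unlikely to create or conceal a clear delay in onset, particularly when each infected cell can stimulate several T cells. It does not change the expected reading.

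For each experiment, we will subtract background, express the response as a percentage of the background-subtracted peptide response, and compare the two viruses at each time across the three repeats. A consistent early minigene lead that narrows later will be read as faster presentation of the minigene epitope. Similar responses at 6 hours would mean that both forms had by then supplied enough epitope to trigger the available T cells, even if their surface amounts still differed.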